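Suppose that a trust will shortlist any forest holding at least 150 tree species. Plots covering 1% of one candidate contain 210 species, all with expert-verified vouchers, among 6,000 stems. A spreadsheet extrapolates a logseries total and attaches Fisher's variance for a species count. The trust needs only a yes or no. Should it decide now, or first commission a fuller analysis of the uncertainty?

Misidentification could inflate the list, but the verified vouchers answer that concern.

The spreadsheet evaluates its error at the scale of the whole forest, although little of it was seen. Such errors omit the uncertainty of projecting. Fisher's variance levels off at α ln 2, where α is the diversity parameter, and at 1% coverage the real standard error is about three to five times larger. Where a decision rests on the projected total, it must be recomputed from the observed counts and areas.

To mislead the trust, however, that understatement would have to conceal a possible total below 150. The forest cannot hold fewer species than its own plots, which contain 210. No widening of the interval can change the answer. The trust should decide now, and shortlist the forest without further analysis.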